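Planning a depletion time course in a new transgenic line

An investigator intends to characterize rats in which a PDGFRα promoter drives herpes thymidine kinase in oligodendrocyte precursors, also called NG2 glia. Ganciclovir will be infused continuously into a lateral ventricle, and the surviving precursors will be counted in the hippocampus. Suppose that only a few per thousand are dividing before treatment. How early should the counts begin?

Counting should begin by the second day. In a different line, NG2-HSVtk, adult male rats lose over 99% of their hippocampal NG2 glia within two days of intraventricular ganciclovir at 10 mg/ml and 1 μl/h, and sustain substantial neuronal damage. Fewer than 1% of those glia divide at rest, so a forecast from resting division greatly overestimates survival.

Why should such quiet cells die so quickly? Probably the survivors divide to replace dead neighbors and become vulnerable in turn, although high local drug levels might instead kill cells without division. The schedule does not depend on which is correct, because the resting rate is the wrong predictor in both cases.

Comparable depletion is not established for other constructs, and outcomes differ among laboratories. The new line therefore needs a direct test. Infuse transgenic littermates with ganciclovir or vehicle for two days, and compare hippocampal densities on the infused side. Count NG2-positive cells only if they also express Olig2, since pericytes share the first marker. Build the full time course around that measured loss.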